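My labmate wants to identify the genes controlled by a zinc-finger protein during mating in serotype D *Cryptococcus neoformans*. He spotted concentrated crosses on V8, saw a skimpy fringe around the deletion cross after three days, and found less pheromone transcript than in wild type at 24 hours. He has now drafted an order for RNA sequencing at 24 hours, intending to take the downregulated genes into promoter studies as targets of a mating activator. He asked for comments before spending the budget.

The target list depends on the protein being an activator, and neither observation establishes that. A cross missing a repressor can put out filaments by about 8 hours and nevertheless have the lesser fringe on day three. Its pheromone transcript can also peak early and be far below wild type by 24 hours. He could end up studying genes that the protein normally holds back, sampled after their expression has subsided.

I recommended settling the direction first.

1. Prepare microscope slides with a thin layer of V8 agar.
2. Combine the partners in equal numbers, using the same total for every cross. Test a dilution series and keep a dilution at which interior cells lie apart but wild type can still filament.
3. Pipette onto one end of each slide and tilt it. Incubate at 26°C with uniform lighting, and protect the agar from drying. Include standard spots, plus slides of each parent alone, since derepressed cells may filament without a mate.
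4. Inspect at roughly 8–9, 18 and 44 hours. The first inspection matters most and should catch wild type with few filaments or none. Recalibrate these times for dark incubation or other strains.
5. Photograph the sparse interior at 100–200×, and divide filament counts by cell or microcolony counts in equally populated fields. Keep edge observations separate, and disregard basidium timing, which can stay unchanged.
6. Read a head start with more interior filaments as loss of a repressor, and a lag with fewer as support for an activator.
7. Measure pheromone RNA at 0, 3, 6, 9, 12 and 24 hours, and see whether overexpression moves filamentation in the opposite direction.

That last check is needed because the reversal rests on mostly qualitative evidence for one regulator with many roles, and results elsewhere are mixed. If his mutant does prove early, he should sequence samples from the rise in pheromone expression and look for candidates among the genes that switch on prematurely.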